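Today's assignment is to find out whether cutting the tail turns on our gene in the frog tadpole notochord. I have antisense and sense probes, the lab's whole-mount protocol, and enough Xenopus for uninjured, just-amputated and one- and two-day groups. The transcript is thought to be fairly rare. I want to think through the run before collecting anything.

What would I see if the gene never changed? Probably nothing in uninjured animals, color at the cut, and fading afterwards, because reagents only enter the notochord easily while it lies open. That looks exactly like induction, and treating every vial alike would preserve the illusion.

So the closed stumps have to decide my conditions. I'll lengthen their proteinase K step to 15 minutes, trying 10 µg/mL at room temperature first and adjusting until I get notochord signal without losing the blastema or its covering. Washes will be 10 minutes apiece in PBS with 0.2% Tween. BM Purple with levamisole gets about 24 hours, unless the sense tails start coloring. Just-amputated positive controls will go through both the usual and the long version.

For the induction question, I'll snip some uninjured tails after fixing them. Specific staining there would mean the message predates the wound.

This recipe rests on a few qualitative observations and doesn't promise equal penetration. I won't rank time points by darkness, and I'll verify any change by probing sections.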